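When a label says "none", how much is left? Pharmacologists describe certain receptor mutants as uncoupled from signalling. Yet one such adrenaline receptor, when overexpressed, can give over half the normal calcium response. Little of it reaches the cell surface, but the cell probably amplifies what that little does.

Speech scientists use software to remove the natural wobble from vowels that speakers hear through headphones. Even at the setting for complete removal, much can remain, probably through tracking and filtering errors. Speakers who keep correcting themselves may still be listening to it.

The mechanisms differ, but either field could decide that something is dispensable without ever having removed it.

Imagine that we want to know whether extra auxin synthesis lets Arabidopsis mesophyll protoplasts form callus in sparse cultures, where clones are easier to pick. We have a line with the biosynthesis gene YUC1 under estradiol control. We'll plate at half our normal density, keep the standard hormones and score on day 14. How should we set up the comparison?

The switch invites us to use its off position as our zero. But a trickle of activity can go a long way when the response is sensitive. Withholding estradiol is like choosing that software setting, and auxin signalling is our amplifier. In ordinary cultures, leak from this construct can increase callus unaided. If it does so in sparse ones, induced versus vehicle will understate the benefit, and we may abandon a useful tool.

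Happily, we can leave the construct out altogether. Isolate wild type alongside the line and plate them equally. Give each an untreated well, then vehicle, 0.1, 1 and 5 µM estradiol at 0.1% DMSO. Apply that series at plating and, separately, just before division, usually day 4, which happens to be the better time in standard cultures. Repeat over three isolations, and judge the line against wild type under every treatment, including those without estradiol.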